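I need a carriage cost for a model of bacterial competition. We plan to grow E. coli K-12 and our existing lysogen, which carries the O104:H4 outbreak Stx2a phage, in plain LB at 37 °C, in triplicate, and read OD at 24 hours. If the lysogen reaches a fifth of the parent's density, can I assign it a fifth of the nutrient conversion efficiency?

You would be using what remains at the end to estimate how much was made. Those agree only if little is destroyed along the way, and cells with a dormant, lethal passenger may be destroyed after growing well.

Your passenger is the prophage. Any cells it bursts would enter your model as cells that never grew, making the efficiency too low.

This lysogen can keep pace with its parent in LB, then fall early in stationary phase to roughly 10-30% of the parent's final OD, probably through induction with no inducer added. That is not a rule for all Stx2a phages. Record the full 24-hour curve, and compare the phage-to-chromosome copy ratio by qPCR in the exponential starter and final whole culture. If OD drops while the ratio climbs steeply, model the loss as a separate death term.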